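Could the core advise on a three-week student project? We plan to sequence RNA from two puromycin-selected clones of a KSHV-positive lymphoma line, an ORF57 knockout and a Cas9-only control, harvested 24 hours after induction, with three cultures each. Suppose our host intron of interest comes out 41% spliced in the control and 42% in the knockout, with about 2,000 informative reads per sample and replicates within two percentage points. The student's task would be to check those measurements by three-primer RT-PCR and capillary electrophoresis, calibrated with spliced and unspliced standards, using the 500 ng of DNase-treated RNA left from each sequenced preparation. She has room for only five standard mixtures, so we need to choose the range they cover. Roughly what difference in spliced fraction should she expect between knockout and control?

ORF57 affects RNA processing, so we might be tempted to leave room for a large knockout effect. But let's see what the sequencing already allows. With 2,000 reads near 41%, counting error is about 1.1 percentage points per sample, or 0.9 for the difference between two means of three. The replicate agreement fits that, so our one-point difference is indistinguishable from zero, and a large one is unlikely to have been missed.

Could poor induction, a clonal peculiarity or an incomplete knockout have hidden an effect? Those would matter for conclusions about ORF57, but the molecules entering her reverse transcription come from the very preparations we sequenced. Whatever happened in the cells is already fixed in those tubes.

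Could the assay itself separate the groups? Spliced and unspliced templates compete for a shared primer, and one product may amplify better. However, each meets the same primers at nearly the same starting ratio in both genotypes, so that bias should move both readings together, and the standards correct it. Genomic DNA would look unspliced, but the RNA has been DNase treated. If the libraries were poly(A) selected, her assay might see additional unspliced nascent RNA. That could lower the absolute values, though nothing here suggests it would do so differently in the two clones.

We therefore need standards that bracket the low forties, with room for a modest shared shift between methods. Packing them tightly around 41% and 42% would not make a one-point difference resolvable.

She should expect essentially no difference, about one percentage point and probably within three points of zero, and I'm fairly confident of that. We'll make the five standards 20%, 30%, 40%, 50% and 60% spliced.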